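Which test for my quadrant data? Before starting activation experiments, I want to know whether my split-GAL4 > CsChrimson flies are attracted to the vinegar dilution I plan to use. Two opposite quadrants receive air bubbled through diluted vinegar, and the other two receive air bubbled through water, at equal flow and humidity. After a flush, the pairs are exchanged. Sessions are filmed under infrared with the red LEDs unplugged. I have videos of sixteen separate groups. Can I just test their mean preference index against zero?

Best answer: Your red LEDs were unplugged, so no quadrant was visibly brighter than another. That makes zero the right reference for your question.

Flies like yours need a different reference when they choose between red light and darkness and you want to credit the choice to the activated neurons. Empty split-GAL4 flies carrying the effector can be drawn to red light themselves, so their score has to be subtracted, and a line at zero may really be driving avoidance. Your flies had no red light to approach. You are asking whether this genotype favors vinegar over humid air, and indifferent flies would on average divide evenly.

Go ahead with the ordinary analysis.

1. Choose one scoring window for all videos, such as the final five seconds of each odor presentation, before looking at the scores.
2. For each frame in that window, calculate PI = (flies in vinegar quadrants − flies in air quadrants) / total flies.
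3. Average over the window, then over the two presentations. Because you exchanged the pairs, this cancels any fixed liking for one part of the arena.
4. Keep one value per group. Your n is 16, since neither successive frames nor flies sharing an arena are independent.
5. Plot the sixteen values and look for strong skew, outliers or shifts between days.
6. If they look reasonable, take their standard deviation s and calculate SE = s/√16. Run a two-sided one-sample test using t = mean PI / SE, with 15 degrees of freedom.
7. Report the mean with its 95% confidence interval, mean PI ± 2.13 × SE.

An interval entirely above zero shows attraction to this dilution, and one entirely below shows avoidance. If it spans zero, you have not established a preference, and its ends tell you how large a preference remains plausible.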